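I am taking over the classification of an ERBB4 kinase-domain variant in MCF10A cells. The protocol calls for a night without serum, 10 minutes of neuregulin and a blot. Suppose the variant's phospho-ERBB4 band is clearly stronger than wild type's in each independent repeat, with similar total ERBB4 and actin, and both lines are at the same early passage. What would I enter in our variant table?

I know that a short pulse can make an activating variant look like wild type in MCF10A cells. A match would leave me writing "undetermined" and blotting again after eight days in serum-containing medium without EGF. Here, though, the variant would be above wild type every time, with comparable amounts of receptor. The assay's weakness is that it misses gains of function, and it would have caught this one. That is a sufficient positive, so I would skip the longer culture and enter the variant as activating.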